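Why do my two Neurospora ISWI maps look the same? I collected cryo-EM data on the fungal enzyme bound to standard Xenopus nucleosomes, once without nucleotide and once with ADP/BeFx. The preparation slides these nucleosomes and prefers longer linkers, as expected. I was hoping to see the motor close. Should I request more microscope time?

Most people would collect more particles, but that helps little if the substrate rarely supports activation. Frog histones slow yeast INO80 by tens of times and conceal its nucleotide-dependent closure while leaving its linker preference intact. Your own linker result therefore cannot validate the substrate.

Whether your ISWI behaves similarly needs testing. Assemble Neurospora histones on the same DNA, compare single-turnover sliding at saturating enzyme, and repeat both maps on those fungal nucleosomes. Until then, say only that you saw no change on Xenopus nucleosomes.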